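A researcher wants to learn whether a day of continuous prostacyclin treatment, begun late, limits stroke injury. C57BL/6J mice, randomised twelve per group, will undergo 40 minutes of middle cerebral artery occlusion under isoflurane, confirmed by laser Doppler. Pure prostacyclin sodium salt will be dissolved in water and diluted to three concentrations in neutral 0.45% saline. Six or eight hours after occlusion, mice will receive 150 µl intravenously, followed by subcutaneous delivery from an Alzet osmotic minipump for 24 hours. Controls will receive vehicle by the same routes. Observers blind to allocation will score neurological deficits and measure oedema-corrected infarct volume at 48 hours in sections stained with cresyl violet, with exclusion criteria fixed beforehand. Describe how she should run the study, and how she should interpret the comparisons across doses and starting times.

The detail that matters is the neutral saline. Prostacyclin is an eicosanoid whose enol ether hydrolyses to essentially inactive 6-keto-PGF1α, with a half-life of a few minutes at neutral pH and body temperature. Could enough survive to treat the mice? Even allowing a generous ten-minute half-life, only roughly 2% would remain after an hour. The drug would be largely gone during pump filling and priming, so the pumps would deliver breakdown product for 24 hours. The intravenous bolus would contain a variable amount, depending on the minutes since mixing, and would act only briefly.

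As planned, all doses at both starting times will probably resemble vehicle. That would say nothing about whether sustained prostacyclin limits stroke injury, and any difference that did appear could not be credited to continuous treatment. Randomisation and blinding cannot rescue this.

She should fix delivery first. Prostacyclin needs a strongly alkaline vehicle, such as glycine buffer at about pH 10.5, and even that will not reliably preserve it for a day at 37°C. She could infuse it through a venous catheter from a chilled or regularly replaced external reservoir. Alternatively, she could keep the minipumps and use a stable analogue such as treprostinil or iloprost, accepting that she is then testing the analogue. Either way, she should match the control vehicle, prime the pumps, confirm drug content after 24 hours under delivery conditions, and pilot the doses for hypotension, which can worsen ischaemia.

The Doppler confirmation, randomisation, blinding and preset exclusions should stay. With active drug delivered, she should compare each dose with vehicle at the same starting time, using infarct volume as the primary outcome, correcting for multiple comparisons and reporting deaths by group. Dose-related reductions with better neurological scores would support protection at 48 hours. Claiming that six hours works better than eight requires a treatment-by-time interaction, which twelve mice per group will detect only if it is large.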